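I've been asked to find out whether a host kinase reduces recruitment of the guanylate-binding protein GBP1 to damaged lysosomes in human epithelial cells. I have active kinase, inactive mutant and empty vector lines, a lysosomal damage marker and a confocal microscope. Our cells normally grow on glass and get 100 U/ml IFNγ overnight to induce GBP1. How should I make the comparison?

The protein I'm following is supplied by a stimulus that I choose, and our habitual choice is a strong one. A response driven to its maximum can stay there while the activity beneath it falls a long way. Screens for bacterial secretion inhibitors have this trouble: an indirect gene reporter stays bright under modest inhibition, probably because only a severe block dims it.

Here, plentiful GBP1 might swamp the kinase, and a yes-or-no score would treat dim lysosomes like bright ones. Either could make me dismiss a real inhibitor. Strong induction can hide reduced GTPase loading at mouse parasite vacuoles, where the effect is clearest near 0.3 U/ml, but for GBP1 this is only a suspicion, and I need my own dose window.

I'll run control cells at 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml. Then I'll compare all three lines near threshold, partway up the curve and at our usual dose, checking that GBP1 expression matches. I'll select lysosomes by the damage marker and measure GBP1 intensity on each at fixed, unsaturated settings before calling anything negative.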